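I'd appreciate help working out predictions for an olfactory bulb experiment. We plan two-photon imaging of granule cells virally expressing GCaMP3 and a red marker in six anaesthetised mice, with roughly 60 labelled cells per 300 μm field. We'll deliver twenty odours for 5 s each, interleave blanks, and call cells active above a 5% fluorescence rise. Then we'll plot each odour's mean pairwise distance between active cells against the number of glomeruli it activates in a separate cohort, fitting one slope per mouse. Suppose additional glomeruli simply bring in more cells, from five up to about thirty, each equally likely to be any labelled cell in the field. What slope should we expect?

Random recruitment suggests a slope of zero, since adding cells doesn't change where they tend to lie.

Could having only five cells pull the mean distance down and mimic clustering? That would require pairs in small samples to be closer on average. But every pair is a random draw from the same labelled population, so the expected distance is identical whether you average 10 pairs or 435. Small samples only make the mean noisier.

So expect a slope of zero, with the six mice scattered on either side. Each line should sit near that field's mean distance between all labelled cells, roughly 156 μm for cells spread evenly over a 300 μm square.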